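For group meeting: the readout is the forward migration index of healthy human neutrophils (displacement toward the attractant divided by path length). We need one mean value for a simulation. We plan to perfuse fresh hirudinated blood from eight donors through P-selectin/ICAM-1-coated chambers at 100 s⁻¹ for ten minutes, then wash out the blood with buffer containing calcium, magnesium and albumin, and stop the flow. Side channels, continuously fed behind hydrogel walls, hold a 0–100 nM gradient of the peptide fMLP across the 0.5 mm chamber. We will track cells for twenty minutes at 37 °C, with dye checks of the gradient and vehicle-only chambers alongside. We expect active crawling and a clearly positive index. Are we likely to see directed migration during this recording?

A positive index requires that neutrophils are captured, remain able to crawl once flow stops, and meet a readable gradient early in the recording.

Capture on P-selectin works at low venular shear, helped by red cells pushing leukocytes toward the wall. Whole blood at 100 s⁻¹ supplies both conditions. Hirudin inhibits thrombin without removing the calcium and magnesium needed by selectins and integrins, and the wash retains both ions.

Stopping the flow ends rolling, so attachment must then depend on integrins. ICAM-1 provides the ligand, and fMLP activates β2 integrins within seconds to minutes. Loosely attached cells have no flow to carry them away, and there is no shear to bias their direction. The wash also removes most of the blood cells and plasma that could obscure tracking or degrade the peptide.

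Washing will disturb the gradient, so its recovery time matters. For a small peptide with D around 4 × 10⁻⁶ cm²/s, the relaxation time across 0.5 mm is L²/(π²D), or about one minute. The hydrogel adds some delay, but a useful slope should form within the first few minutes. Continuous feeding then prevents it from running down, the walls resist cross-flow, and the dye checks would reveal a failure.

The slope is at most 0.2 nM/µm, so a 10 µm cell at the centre sees up to 2 nM across its length against a background of 50 nM. This 4% difference exceeds the roughly 1–2% that neutrophils can detect. Partial receptor saturation may weaken orientation near the source, but much of the chamber lies within the responsive range.

Finally, crawling at around 10 µm/min gives paths of about 200 µm, long enough to measure direction without most cells reaching the wall. Faster random movement alone would leave the mean index near zero, and the vehicle chambers would expose any directional bias in the device.

Directed migration with a clearly positive mean index is therefore likely within the twenty minutes, and the experiment should proceed as planned.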